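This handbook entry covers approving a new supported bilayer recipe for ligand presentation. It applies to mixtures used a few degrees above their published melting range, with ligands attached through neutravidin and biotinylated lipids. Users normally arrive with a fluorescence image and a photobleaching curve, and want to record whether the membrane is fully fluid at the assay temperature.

1. Take 3 µm atomic force scans at assay temperature before and an hour after adding neutravidin. Binding can apparently create gel nanodomains that bare-lipid data miss.

2. Compare D = 0.224w²/t (spot radius w, recovery half-time t) with a matched, coated, fully fluid reference. Anchors bypass unresolved domains, so even brightness and complete recovery cannot exclude them, whereas modest slowing suggests them.

3. Check that warming removes new features reversibly, because evidence that they are gel is indirect.

4. Approve recipes that remain domain-free and match the reference, since both support a single phase.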